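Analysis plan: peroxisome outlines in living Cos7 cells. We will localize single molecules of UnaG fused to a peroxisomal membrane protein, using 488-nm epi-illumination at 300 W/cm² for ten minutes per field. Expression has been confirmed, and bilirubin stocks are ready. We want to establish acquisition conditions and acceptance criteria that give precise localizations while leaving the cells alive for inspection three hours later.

Only movies acquired with both an oxygen scavenger and bilirubin will enter the main analysis. Aerated medium seems kinder, but it shortens bright events about fivefold and leaves cells vulnerable to light-induced arrest. Scavenging still permits prolonged blinking and probably limits reactive oxygen species.

1. We will buffer phenol-red-free, high-glucose DMEM with 75 mM HEPES at pH 8 and include 2% w/v glucose. Immediately before use, we will add glucose oxidase (560 µg/mL), catalase (400 µg/mL) and bilirubin (0.5 µM).
2. We will image in ample volume, lower bilirubin if spots overlap, and return cells to growth medium.
3. We will verify the photon gain against a scavenger-free dish. Exposures above 150 ms should collect roughly 1,200 photons per event, although organelle motion may require faster frames.
4. We will score intracellular movement, shape and viability staining in exposed and unexposed cells through three hours, because arrested cells can appear intact.

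We expect survival at this dose, but will draw no conclusions about normal physiology or oxygen-dependent peroxisomal metabolism.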